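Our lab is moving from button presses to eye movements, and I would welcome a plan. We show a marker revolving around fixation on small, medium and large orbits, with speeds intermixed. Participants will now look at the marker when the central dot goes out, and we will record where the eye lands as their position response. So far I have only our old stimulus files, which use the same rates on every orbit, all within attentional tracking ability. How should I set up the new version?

Your old rates probably need to come down, especially on the large orbit. People can attend to a marker that they cannot accurately reach with a saccade. Near the tracking limit, the eye may stop almost halfway short of a large orbit. The cause seems to involve programming the movement, so those landings would mislead you about what people see.

Start by deciding what gain g, or saccade amplitude over orbit radius, you can live with. This choice matters most. Gain is approximately 0.39 + 0.56 exp(−0.010v), where v = 2πRf is path speed for a radius of R degrees at f rev/s. Your ceiling is thus v_max = −100 ln[(g − 0.39)/0.56], about 20°/s for 0.85 or 31°/s for 0.80.

Next, turn that into rates with f_max = v_max/(2πR). Because you share rates across orbits, use your largest R. If that were 12°, a gain of 0.85 would cap everything at about 0.26 rev/s.

Then pilot each orbit with a motionless marker and speeds spanning its ceiling. Switch the marker off at saccade onset to limit adaptation. Do not require landings near the orbit, or you will discard the evidence you need. Fit the curve afresh with participant random effects, see whether radius improves on path speed alone, and update your caps. Support for these constants and for path-speed scaling is limited, so let your pilot overrule them.

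Review participants individually too. Check their gain, fit peak velocity = a√amplitude to their motionless trials, and watch for moving trials below the fit.

Keep angular error apart from amplitude. Its standard deviation should be around √[6.5² + (360f × 0.087)²] degrees. On a 12° orbit at 0.5 rev/s or less, expect the eye to head for where the marker was some 80 ms before launch. Faster motion brings large individual differences in lag.

Keep button reports with steady fixation for your fast conditions. Making the marker jump will not eliminate the shortfall. A stationary goal largely restores gain, but the landing then tells you about that goal.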